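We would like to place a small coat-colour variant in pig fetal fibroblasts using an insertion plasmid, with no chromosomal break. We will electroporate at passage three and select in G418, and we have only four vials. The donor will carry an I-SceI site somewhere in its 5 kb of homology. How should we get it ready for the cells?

Think about whether the plasmid should travel open or closed. The ends that make DNA recombine probably also make it vulnerable before it reaches the nucleus. A routine digest could thus spend your scarce cells on very few integrants.

In electroporated human fibrosarcoma cells, pre-cutting lowers colony yield about threefold compared with cleavage inside the cell, and can leave you without targeted clones. Pig fibroblasts may behave differently, so give one vial to finding out.

Build the site about 1 kb from the variant, with homology on each side, since edits close to the cut tend to drop out. Try 10 micrograms of closed donor with 13 micrograms of nuclear I-SceI plasmid in 0.8 mL, alongside pre-cut and uncut controls balanced with empty vector. Seed 500 cells from each without G418, and use colonies per viable cell to plan the remaining vials.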